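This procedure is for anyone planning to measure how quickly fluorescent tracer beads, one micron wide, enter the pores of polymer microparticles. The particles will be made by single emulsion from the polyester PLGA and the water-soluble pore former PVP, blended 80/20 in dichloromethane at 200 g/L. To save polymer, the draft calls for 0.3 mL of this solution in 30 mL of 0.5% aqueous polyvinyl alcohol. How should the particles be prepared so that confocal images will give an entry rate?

1. Increase the polymer solution to 0.6–0.75 mL, or 2–2.5% of the bath volume. This blend forms micron-scale pores in that range. At the drafted 1%, its pores are submicron, so you would record tracer exclusion instead of an entry rate.
2. Do not add extra for yield, because pores are small or absent from 3% upward.
3. Homogenize at 10,000–13,000 rpm for one minute, and leave overnight at room temperature so that the solvent evaporates.
4. Freeze-dry, wash out the PVP to clear the pores, and sieve to 40–100 µm to limit the spread of particle sizes.
5. If the tracers need wider openings, etch for 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), then dilute fiftyfold in water to quench. Etching cannot rescue the drafted batch, since particles made at 1% keep mainly submicron pores even when they become highly porous.
6. Use the same ratio for every replicate, so that preparation differences do not pass for transport differences. Then add the tracers and start imaging.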